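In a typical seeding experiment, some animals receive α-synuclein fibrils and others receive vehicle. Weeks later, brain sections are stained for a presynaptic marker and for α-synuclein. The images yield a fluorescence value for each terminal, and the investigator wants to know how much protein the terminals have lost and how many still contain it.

Background-subtracted fluorescence is approximately F = k × P × A, where k is detection efficiency, P is the amount of protein, and A is the accessible fraction of the epitope. With identical staining and imaging, k cancels between groups:

R = F(seeded) / F(control) = protein ratio × accessibility ratio.

One antibody therefore cannot distinguish departure from concealment. For Syn1, accessibility may fall during aggregation because residues 91–99 adjoin the fibril core. A distant C-terminal epitope shares the same P but has its own A, which provides the check.

Accordingly, stain adjacent series with each antibody, define terminals by the marker alone, average within animals, and compute 100 × (1 − R) for each. A shared decline supports depletion, while an excess with Syn1 suggests masking without proving it.

Positivity adds a cutoff to F. When many terminals lie near it, a small intensity difference produces a large difference in counts. Hence, set each cutoff from its negative control, test alternatives, and lead with both intensity losses. Neither is exact, since truncation can also remove C-terminal epitopes.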